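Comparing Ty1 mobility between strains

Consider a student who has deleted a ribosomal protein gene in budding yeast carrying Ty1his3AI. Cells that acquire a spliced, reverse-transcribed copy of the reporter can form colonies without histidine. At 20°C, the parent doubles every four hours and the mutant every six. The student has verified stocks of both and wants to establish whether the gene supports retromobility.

The most consequential choice is when to harvest. Ordinary fluctuation tests run to saturation, but here early stationary cultures can yield apparent rates around sixfold below mid-exponential ones. The bias need not be equal across cultures, so saturating everything does not reliably cancel it.

1. Raise starters at 30°C, which suppresses new events. Inoculate independent cultures at about 5,000 cells/mL and incubate at 20°C.
2. From pilot growth curves, select a density at which both strains are clearly exponential, such as 10⁷ cells/mL.
3. Calculate g = log2(final viable density/initial viable density), here about 11. Schedule harvests using lag + g × doubling time. The parent needs about 44 hours and the mutant 66, plus their lags.
4. Harvest when the measured density reaches the target, and plate immediately on rich and histidine-free media. Obtain more events by enlarging cultures, without extending incubation.
5. Divide His+ counts by viable counts after correcting for dilution. Report fluctuation estimates as apparent rates, with phase and doublings, because the estimators assume equal fitness.

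Avoid outgrowth, even at 30°C. Although insertions are inherited, the His+ share of a population falls as it regrows. A fitness cost of Ty1 activity is the likely but unproven cause.

If regrowth is necessary, plate the expected cell number and also three and ten times as many. Measure frequency before (f0) and after (f1), and calculate retention per doubling as w = (f1/f0)^(1/g). Obtain this g from colony-forming units, since many stationary cells never divide again. Similar regrowths should give about f0 × w^g.

Finally, verify that the strains completed similar doublings, compare their w values, and repeat at a second harvest density. Effect sizes are not well established across backgrounds, and unequal loss can resemble altered mobility.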